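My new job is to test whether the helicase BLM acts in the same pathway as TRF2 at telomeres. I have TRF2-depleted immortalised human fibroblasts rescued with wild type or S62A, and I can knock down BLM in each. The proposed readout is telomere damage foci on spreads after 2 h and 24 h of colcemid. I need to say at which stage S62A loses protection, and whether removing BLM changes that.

I can't label the 2 h count "interphase" here. Ser62 mutants protect interphase telomeres in these cells, yet already allow metaphase foci by then. If BLM knockdown lowered that count, I could wrongly announce that it repairs an interphase defect. If it lowered both counts equally, their difference would hide the effect altogether.

So each allele, with and without BLM knockdown, needs three samples: untreated interphase nuclei, and spreads after 2 h and 24 h at 100 ng/mL colcemid. I'll count γH2AX foci on telomeres and compare against the matching wild-type rescue within each preparation, since nuclei and spreads resolve telomeres differently. Unrescued depleted cells will be my positive control. I also need undepleted cells to see the normal 24 h rise, because excess wild-type TRF2 suppresses it.

Whether the early Ser62 foci require BLM isn't established, so I won't build that into the analysis. I'll report the knockdown's effect on each of the three counts and draw interphase conclusions from the untreated nuclei.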